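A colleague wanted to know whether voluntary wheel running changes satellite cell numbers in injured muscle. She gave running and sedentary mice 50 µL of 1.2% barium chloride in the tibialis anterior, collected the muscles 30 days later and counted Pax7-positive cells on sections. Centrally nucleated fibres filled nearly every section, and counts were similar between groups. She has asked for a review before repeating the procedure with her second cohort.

Repeat the same 50 µL injection in both groups, because comparing rebuilt muscle requires thorough, consistent fibre damage. That volume causes trouble when cells are collected within two days of injury, since it kills many satellite cells and postpones division in the rest. Such experiments are better served by 10 µL.

Her muscles are collected at day 30, when satellite cells behave much the same after either dose. Injecting less would only risk leaving undamaged patches. She can read her counts as a measure of the restored pool and proceed as planned.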